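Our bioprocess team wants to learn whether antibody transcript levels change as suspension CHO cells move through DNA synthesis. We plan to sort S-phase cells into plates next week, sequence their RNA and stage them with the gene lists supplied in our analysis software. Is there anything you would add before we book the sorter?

Hamster ovary cells sorted for S-phase differ considerably from the human tumors behind the usual lists. Seurat defaults to G1 when neither score is positive, and can thereby mislabel most S-phase mouse stem cells. Whether CHO suffers equally needs checking, so capture each cell's DNA too, including G1 controls. Calculate the percentage of genomic bins replicated, excluding X and abnormal chromosomes, and keep cells at 10–90%. Plot antibody expression against that percentage, and derive CHO staging markers against it as well. Never reject a cell merely for its G1 label.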